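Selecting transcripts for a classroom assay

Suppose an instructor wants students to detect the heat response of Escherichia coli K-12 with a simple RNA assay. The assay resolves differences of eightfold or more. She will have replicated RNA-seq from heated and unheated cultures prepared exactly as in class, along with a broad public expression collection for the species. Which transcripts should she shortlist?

Such data arise by sequencing RNA from each culture, counting reads per gene and normalizing the libraries. The estimated ratio between conditions is reported as a log2 fold change.

In E. coli, significant genes that vary more across conditions in general show larger fold changes. This matters when genes are ranked to interpret pathways: in Mycobacterium tuberculosis, it tilts enrichment toward habitually variable ones. For that purpose, one would check for the correlation using a diverse collection from the same species and, if it appeared, report enrichment with and without regressing out the variability.

Here, however, the requirement is an eightfold difference. The actual size of the change determines whether students can see it, and a transcript that also responds to many other treatments serves perfectly well. An adjusted score would no longer be a fold change that could be compared with the assay's limit.

The instructor should therefore run the ordinary differential expression analysis, keep genes with adjusted P < 0.05, and shortlist those with an absolute log2 fold change of at least 3.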